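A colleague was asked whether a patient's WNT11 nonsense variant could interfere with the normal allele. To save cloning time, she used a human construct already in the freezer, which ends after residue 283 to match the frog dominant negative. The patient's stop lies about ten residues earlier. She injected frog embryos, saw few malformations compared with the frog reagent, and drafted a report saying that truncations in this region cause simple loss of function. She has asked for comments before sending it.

The report should wait, because one truncation cannot stand in for its neighbors. Human WNT11 ending at 283 is poorly abundant and weak despite retaining the conserved cysteine, whereas ending at 271 makes it an effective inhibitor. Frog Wnt11b responds to that shortening in the opposite way, so matching the frog design guarantees nothing. Too few endpoints are characterized to predict the patient's protein.

She should build the exact variant alongside the 271 and 283 forms, with nothing appended to their ends. Sibling embryos should receive equal dorsal mRNA doses, with full-length WNT11 and the frog inhibitor for comparison. Using an antibody against a region all the human forms retain, she should express each loading-corrected band relative to full length.

She also needs to replace the malformation count with pitx2c scored as left, right, bilateral or absent. An abundant variant that increases absent expression would support interference, especially if wild-type ligand rescues it. Mainly bilateral expression would suggest retained activity. The report should add that overexpression in frogs does not establish what happens at the patient's own expression levels.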